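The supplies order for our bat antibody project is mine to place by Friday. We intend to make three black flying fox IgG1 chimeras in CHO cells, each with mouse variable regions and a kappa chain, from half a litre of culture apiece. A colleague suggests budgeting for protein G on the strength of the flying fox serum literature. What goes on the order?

Serum IgG from this family can prefer G, but that is no reason to strike off A. Our recombinant IgG1 format purifies on both, probably thanks to conserved Fc contacts, and antibody from protein A binds antigen at least as well by ELISA. Yields need not match, so I'll keep each flow-through and look for heavy chain. If we branch into another obscure species, I'll measure recovery on small columns of both resins before excluding either. For these three chimeras, I'm ordering protein A.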